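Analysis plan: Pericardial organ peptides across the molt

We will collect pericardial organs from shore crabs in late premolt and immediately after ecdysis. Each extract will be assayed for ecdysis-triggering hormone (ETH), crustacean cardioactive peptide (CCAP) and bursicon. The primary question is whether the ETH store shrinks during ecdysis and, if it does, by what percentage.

ETH in these organs is concentrated on the anterior and posterior bars beside the branchiocardiac veins, whereas bursicon and CCAP are spread widely. Incomplete organs can yield far less ETH, probably because those regions are missing. Stable CCAP or bursicon will therefore not count as proof of recovery.

Eligibility will be decided before extraction. A scorer will record whether each organ is complete, paying particular attention to both bars, which are hard to keep intact around the molt. Exclusions will rest on that record and never on assay values.

Reference peptides will be checked in four intermolt crabs. One intact organ from each will be extracted whole, and its partner will be divided into the regions beside the veins and the remainder. We will test whether the pieces sum to the whole, and reject any reference that stays high in a remainder that has lost most of its ETH.

With verified organs at both stages, depletion will be 100 × (1 − postmolt mean/premolt mean). Otherwise, we will tabulate recovered ETH by stage and make no depletion claim.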